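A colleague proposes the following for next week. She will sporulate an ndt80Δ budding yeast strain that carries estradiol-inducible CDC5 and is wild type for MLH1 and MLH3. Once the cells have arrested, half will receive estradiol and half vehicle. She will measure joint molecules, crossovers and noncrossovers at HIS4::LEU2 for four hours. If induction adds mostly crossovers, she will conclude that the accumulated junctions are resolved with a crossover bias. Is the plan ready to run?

Double-strand breaks continue to form during an ndt80Δ arrest, and they can influence which products appear after induction. This matters when the induced protein is Yen1ON, whose crossover excess at this hotspot disappears when breakage is stopped. For that enzyme, I would ask her to let junctions form and turn off new breaks before inducing, alongside a culture still making them.

Her strain, however, induces Cdc5 and retains Mlh1 and Mlh3, the two subunits of MutLγ. Resolution triggered this way keeps its crossover bias after breaks are shut down. The conventional interpretation therefore holds, and building a shutoff strain would cost time without changing her conclusion.

The vehicle flask already covers the remaining need. Noncrossovers will drift upward during the arrest, so she should take each product's increase with estradiol, subtract its increase with vehicle, and compare the two remainders. A predominance of crossovers, accompanied by loss of joint molecules, can be described as biased resolution of the accumulated junctions. I recommend running the experiment as written.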